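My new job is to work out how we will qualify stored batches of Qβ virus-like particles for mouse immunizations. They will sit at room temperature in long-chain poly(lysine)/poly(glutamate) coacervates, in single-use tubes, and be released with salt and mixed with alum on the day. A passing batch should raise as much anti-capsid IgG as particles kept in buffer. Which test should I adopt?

Counting intact particles would be quick. But that measures what comes back out of storage and ignores what comes with it. A carrier that binds its cargo well enough to hold it may also get between that cargo and its next binding partner, without changing the count at all.

In my tubes, the chains could lie across capsid epitopes or beat the particles to the alum. I could end up passing batch after batch that immunizes poorly. Might the polycation help instead? Reasoning alone won't tell me, but parvovirus recovered from this polymer pair gives less IgG with alum, even when unheated and fully infectious. That is narrow evidence with no proven mechanism. Qβ is another nonenveloped particle, so I have grounds for suspicion and need a direct test.

My working assumption will be that the leftover polypeptides interfere and IgG will be lower. I'll begin with an unheated pilot, comparing freshly released and never-encapsulated particles at matched antigen and alum doses. Free particles in release solution, with and without polypeptides, should help locate any loss, and I'll include polypeptides alone. I'll titrate sera against native particles and calculate the ratio of geometric mean titers, coacervate over free. The procedure qualifies only if the lower confidence bound clears a margin that I set beforehand.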